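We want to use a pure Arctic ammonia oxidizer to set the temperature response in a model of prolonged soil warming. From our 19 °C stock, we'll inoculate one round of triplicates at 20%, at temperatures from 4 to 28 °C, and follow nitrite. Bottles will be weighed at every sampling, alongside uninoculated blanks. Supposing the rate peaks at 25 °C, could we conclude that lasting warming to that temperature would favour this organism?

Evaporation could concentrate nitrite in the warm bottles, but your weights and blanks will let you account for that. My concern is the step from a response lasting a couple of generations to a prediction covering many. A population can briefly run faster under conditions that eventually wear it down, probably because harm carries over and mounts as cells divide.

Here the brief response is a batch of about 2.3 doublings, begun with cells grown at 19 °C, and the prediction is your warming scenario. If the peak is temporary, the model will have the organism flourishing at temperatures where it would dwindle, and will overstate its nitrification. You could conclude only that 25 °C gives the quickest initial nitrite production.

In a slow-growing, cold-adapted ammonia oxidizer, the initially fastest temperature can prove unsustainable, and even second-passage rates can be too high. The evidence is limited to a single strain, so there is no standard correction. Subculture at 25 °C, at 2–3 °C on either side, and at 19 °C for at least three passages, transferring 20% at the same nitrite concentration each time. Plot rate against passage, reject temperatures that keep losing ground to the control, and continue if the trend is ambiguous. Allow a year or more for the cold end. Then fit only rates that have stopped changing, with the fastest stable temperature as your optimum.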